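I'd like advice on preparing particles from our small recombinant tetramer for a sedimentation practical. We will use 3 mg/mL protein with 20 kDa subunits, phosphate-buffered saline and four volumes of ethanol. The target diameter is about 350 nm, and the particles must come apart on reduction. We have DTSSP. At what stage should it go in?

The choice is whether to let bonds form while material is still gathering, which can lock clusters together and increase their size. DTSSP does enlarge particles of a small tetramer when present during desolvation, probably in that way. That is a drawback when the goal is minimum size, for which you would collect and redisperse the particles before fixing them.

Your target, however, is roughly double the 180 nm expected from late fixation, so growth is useful. Go ahead and include DTSSP during desolvation. Hold the ethanol ratio at 4:1, adding it at 1 mL/min with stirring at 600 rpm. For your protein, each 1 mM is about a 6.7-fold excess per subunit. There is no established growth per dose, so titrate in replicate from the usual late-fixed baseline, and choose the dose nearest 350 nm.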